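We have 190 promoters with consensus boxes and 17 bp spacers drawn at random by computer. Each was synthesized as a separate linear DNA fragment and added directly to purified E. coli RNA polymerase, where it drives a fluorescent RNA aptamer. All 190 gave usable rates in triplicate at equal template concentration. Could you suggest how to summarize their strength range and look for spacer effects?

The standard analysis treats measured variants as a random sample of the design, which fails when very strong promoters prevent their host cells from forming colonies. Survivors can then show a lowered ceiling and too many dampening motifs. Your fragments, however, went straight from synthesis into the reaction, and every design was measured. No growth step could remove any, so use the standard analysis without cloning controls.

Subtract the no-template background, take the slope over the linear part of each trace, and average the triplicates. Normalize to a common reference if you used several plates. Report the median, central percentiles and observed extremes, bootstrapping over promoters for uncertainty in the median and percentiles. Remeasure the top few, since the highest readings tend to include favorable noise. A further random spacer has about a 1 in 191 chance of beating all of yours.

For spacer effects, regress log rate on a few features chosen beforehand, such as GC content, and check predictions on held-out promoters. State that the conclusions apply to your reaction conditions.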